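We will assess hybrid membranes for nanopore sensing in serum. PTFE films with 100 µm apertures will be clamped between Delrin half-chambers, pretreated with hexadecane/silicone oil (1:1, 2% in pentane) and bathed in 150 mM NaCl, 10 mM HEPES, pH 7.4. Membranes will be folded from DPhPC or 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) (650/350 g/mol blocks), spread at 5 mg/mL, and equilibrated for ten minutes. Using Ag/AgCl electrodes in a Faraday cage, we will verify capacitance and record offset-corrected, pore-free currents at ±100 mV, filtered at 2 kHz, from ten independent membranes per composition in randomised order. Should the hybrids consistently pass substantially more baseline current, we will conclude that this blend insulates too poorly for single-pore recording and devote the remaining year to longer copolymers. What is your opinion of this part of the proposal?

Baseline current passes through everything separating the two chambers, including both the bilayer and its seal against the PTFE. Assigning an excess to the blend therefore requires that both compositions seal equally well.

Several possible artefacts can be set aside. Offset correction and measurements at both polarities address electrode asymmetry, while capacitive transients decay quickly and should not affect steady currents. Shielding and filtering are identical between groups, and randomisation covers drift. Ten minutes should suffice for a volatile spreading solvent to evaporate. The short polymer could form a leaky membrane, but its polybutadiene core should be broadly comparable in thickness to a lipid bilayer, so poor insulation cannot be assumed.

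The aperture pretreatment is harder to dismiss. Folded membranes rely on an oil annulus that wets the support and merges with the hydrophobic part of the film, a method established with phospholipids. Polybutadiene need not interact with hexadecane and silicone oil as phytanoyl chains do. It is likely to take up hexadecane while mixing poorly with silicone, which could leave a depleted or discontinuous rim. Leakage there would recur in all ten hybrids while the DPhPC controls looked excellent. Capacitance would not expose it, because that mainly reports the area and thickness of the thinned film. Longer copolymers could inherit the same problem.

A relative increase also does not establish unsuitability. A typical protein pore might pass roughly 10 to 30 pA at this salt concentration and voltage, so a stable leak rising from 0.2 to 1 pA could be harmless.

The measurements are sound, but there is a real risk of rejecting a usable blend, even though rim leakage is only a plausible explanation. Two precautions should precede the year's commitment. Repeat the comparison with different pretreatments, such as hexadecane alone and squalene, since disappearance of the excess would implicate the oil or seal. Then reject the blend only if its best leakage and noise exceed limits set by the intended pore's signal.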